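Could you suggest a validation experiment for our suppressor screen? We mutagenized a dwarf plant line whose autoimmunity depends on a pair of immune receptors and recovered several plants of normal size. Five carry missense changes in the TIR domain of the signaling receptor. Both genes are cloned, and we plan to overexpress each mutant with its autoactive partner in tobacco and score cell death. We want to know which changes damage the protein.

An overexpressed receptor pair can still kill leaf tissue when its TIR domain is defective, so your plan could pass damaged alleles as functional. Keep that test, but also put each substitution into a TIR fragment whose wild-type version reliably triggers death. Express the fragments without the partner, beside wild-type fragment and GFP controls, and score at about three days. Immunoblot both formats before collapse. A substitution is impaired if the protein accumulates normally but reproducibly causes less death in either assay, even if only the fragment fails.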